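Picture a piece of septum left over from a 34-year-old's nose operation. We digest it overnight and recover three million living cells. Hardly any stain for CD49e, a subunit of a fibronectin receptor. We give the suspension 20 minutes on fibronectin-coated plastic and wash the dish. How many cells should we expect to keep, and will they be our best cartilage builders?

You might guess a few percent, but that stain does not predict binding, and ordinary cells stick too. Multiply by 0.55 and expect about 1.65 million, five times the articular prediction.

Nor should you expect better cartilage than the unsorted digest makes. After culture, attached, unattached and unsorted cells grow similarly, and all display standard stem cell markers. Whether they differ in collagen expression, and whether unattached cells are multipotent, remains disputed.

Evidence is limited and varies between laboratories. So count your own yield, keep all three populations, and compare matrix, collagens and differentiation at matched passage across several donors.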